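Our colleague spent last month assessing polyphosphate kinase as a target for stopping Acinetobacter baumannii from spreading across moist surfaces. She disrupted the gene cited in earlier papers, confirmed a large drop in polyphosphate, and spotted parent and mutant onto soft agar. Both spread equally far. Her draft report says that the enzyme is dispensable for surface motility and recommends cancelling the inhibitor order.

The recommendation goes beyond her data. Depletion identifies a major supplier of polyphosphate, which need not be the copy controlling movement. This species carries two PPK1s, and motility can survive loss of PPK1B yet depend on PPK1A, whose loss barely changes the pool.

She should search the genome by protein similarity, identify the copy she disrupted, and test mutants of the others, including PPK2. Each needs a motility assay even if its polyphosphate is normal. If all spread normally, she should combine mutations. All cultures should be opaque variants with matched passage histories.

Next she should expose every strain to vehicle or an inhibitor verified against each isoform, at a dose that spares growth. She can then fit motility = genotype + treatment + genotype × treatment, with Tukey comparisons. The responsible mutant should match the treated parent and decline no further, while staying above the assay's floor. Complementation would confirm the assignment.

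Laboratories do not all agree on this pattern, so she should verify it in her strain before deciding on the order.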